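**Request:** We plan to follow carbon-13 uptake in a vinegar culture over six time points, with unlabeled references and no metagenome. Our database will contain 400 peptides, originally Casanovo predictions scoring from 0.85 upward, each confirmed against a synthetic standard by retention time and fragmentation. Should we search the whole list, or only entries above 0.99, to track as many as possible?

**Reply:** A longer list can mean more bidders for each spectrum, and a shared resource taken by one bidder is lost to another. In guanidine synthesis, for example, a base that is itself a secondary amine steals the intermediate from the intended amine. In de novo databases, the thieves are wrong same-mass variants, which outscore real peptides and cause losses that later filtering can't repair. That is why we normally start above 0.99.

This requires wrong sequences in the database, however, and your standards have confirmed every entry. A modest original score no longer counts against any of them. Cutting at 0.99 would discard real peptides without removing any erroneous rivals. Search all 400 as intact peptides with your usual error control, then quantify incorporation at each time point.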